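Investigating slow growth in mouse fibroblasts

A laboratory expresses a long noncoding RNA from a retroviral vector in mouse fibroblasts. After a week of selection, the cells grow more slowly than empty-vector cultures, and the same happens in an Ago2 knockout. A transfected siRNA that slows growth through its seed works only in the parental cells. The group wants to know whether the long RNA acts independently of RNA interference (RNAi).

This pattern can arise from an unrelated mechanism, but also from RNAi that continues without Ago2. Seed-based repression requires no slicing, so other Argonautes can perform it. A knockout may stop responding to transfected siRNA while still responding to expressed shRNAs. The siRNA therefore cannot stand in for a retroviral transcript.

Express at least two shRNAs known to act through their seeds in mouse cells, plus a scrambled hairpin. Match the long RNA's vector, selection and timing, and confirm expression. Within each genotype, compare every construct's growth with that of its own negative control.

Examine the hairpins first. If the knockout rescues them while the long RNA still slows growth, that is evidence against RNAi. If they stay active, conclude only that Ago2 is not required here. RNAi remains possible but unproven, so remove more Argonautes, repeat the controls and measure Ago4.

Evidence for this delivery mismatch is limited, and laboratories report mixed results. It may not apply to mouse cells, so check by running the siRNA beside the hairpins.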